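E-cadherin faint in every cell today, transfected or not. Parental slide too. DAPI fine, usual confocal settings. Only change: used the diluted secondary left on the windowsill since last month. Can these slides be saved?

Yes, very probably. The likeliest culprit is the secondary, since a month of daylight and room temperature will bleach the fluorophore and degrade a dilute antibody. The primary should still be bound, so restain with fresh secondary, trying the parental slide first.

1. Remove any nail polish or sealant and soak the slide in PBS until the coverslip slides off without force. Allow 15 to 30 minutes for glycerol mountant, or several hours to overnight for a hard-setting one. Warming to 37 °C helps. Keep track of the cell side and never let it dry.
2. Wash three times for 5 minutes in PBS, then block for 30 minutes in your usual buffer.
3. Reapply the primary at its usual dilution for an hour at room temperature or overnight at 4 °C, and wash three times. This is worth including because the old secondary may occupy much of the original primary.
4. Add secondary freshly diluted from properly stored stock, typically 1:500, for an hour in the dark. Use the same fluorophore so that residual signal stays in one channel.
5. Wash three times, repeat the DAPI, remount and image at your usual settings.

If you have a spare fixed coverslip, stain it from scratch alongside. Crisp junctions on both mean you can rescue the rest. If only the spare is bright, the old secondary is probably blocking access, and you are better off staining spares or replating. If both are faint, image a previously good slide with the same fluorophore to check that laser and detector, which DAPI does not test. If that looks normal, try another aliquot of primary.

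Rescued slides should be fine for localization, but use a fresh set to compare intensity between transfected and untransfected cells, because recovery can be uneven. Discard the windowsill tube and dilute secondary on the day you need it.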